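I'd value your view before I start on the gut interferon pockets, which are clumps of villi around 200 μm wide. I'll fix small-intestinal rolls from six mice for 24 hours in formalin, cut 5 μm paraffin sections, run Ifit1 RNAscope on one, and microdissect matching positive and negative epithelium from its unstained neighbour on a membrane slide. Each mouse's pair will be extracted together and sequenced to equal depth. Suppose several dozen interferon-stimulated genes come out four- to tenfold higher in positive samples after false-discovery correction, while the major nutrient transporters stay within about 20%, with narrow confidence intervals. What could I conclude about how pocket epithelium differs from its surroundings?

The first thing I'd weigh is whether you can hit a pocket on a section you haven't stained. A 5 μm step is only about a fortieth of a pocket's width, so nearly every pocket will continue into the neighbouring section, and villus outlines give you landmarks. Some mixing at the edges is likely, but it would shrink differences. Four- to tenfold enrichment across dozens of interferon-stimulated genes would itself show that you had captured the right regions, and mixing mild enough to leave that contrast is unlikely to conceal a large transporter change.

Formalin will fragment the RNA, but both members of each pair share a block and an extraction, so damage should affect them similarly. It costs you sensitivity for rare transcripts, while your narrow intervals would show that the transporters were measured well. You may also capture some intraepithelial lymphocytes, but they are a minority of the cells and an unlikely source of so broad and strong a signal, particularly if the RNAscope staining lies in enterocytes.

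You could conclude that pocket epithelium runs a coordinated interferon-response programme while keeping its major nutrient transporter transcripts within about 20% of the surrounding level. The narrow intervals make that real evidence of similarity. Ifit1 itself is expected to rise because you selected on it, so the other genes supply the new information. The result wouldn't establish which interferon is responsible, what triggers it, or whether transporter protein and actual absorption are unchanged. I'd go ahead as planned.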